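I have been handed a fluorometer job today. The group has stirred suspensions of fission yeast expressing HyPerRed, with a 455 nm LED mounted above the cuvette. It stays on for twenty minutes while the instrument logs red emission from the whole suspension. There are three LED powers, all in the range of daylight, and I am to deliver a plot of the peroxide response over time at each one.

Each reading arises from two things: how much sensor is still fluorescent, and how much of that is oxidized. Oxidation buys me about twofold at most, whereas the LED goes on bleaching the protein throughout the run. Using a cuvette does not remove that competition.

So I should be ready for a couple of level minutes and then a downward slope, steepest at full power, even with peroxide building up. Evidence for that timing is thin, and stirring changes each cell's exposure, so I will measure it here.

Could I fit a decay to the sensor trace and remove it? No, the fit would swallow real signal. I need suspensions expressing peroxide-insensitive C199S, matched for density, stirring and timing, at every power.

I will subtract background, divide each run by its pre-LED reading, and calculate R(t) = f_sensor(t)/mean[f_C199S(t)] within each power. If, hypothetically, the sensor retained 0.65 and the control 0.50, R would be 1.3. That smaller loss is my signal. I will plot R with uncertainty across replicate cuvettes and label it as a relative change that assumes equal bleaching.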